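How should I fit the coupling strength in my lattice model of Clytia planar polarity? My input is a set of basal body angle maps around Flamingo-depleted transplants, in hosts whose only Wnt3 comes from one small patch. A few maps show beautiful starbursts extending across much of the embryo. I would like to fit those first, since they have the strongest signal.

Your maps record healing as well as Flamingo loss. An incompletely integrated transplant can act as an aboral pole without any knockdown, so fitting starbursts could mean modelling your surgery. With basal bodies hidden, check actin in three dimensions for protrusions, rosettes or encircling elongated cells. Fit only flush, unflagged transplants, alongside matched controls. Expect aboral reversal with normal oral and lateral neighbours, although evidence for this is thin, so check it in injected mosaics. Include distance from the Wnt3 patch in your model, because proximity can hide the reversal.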